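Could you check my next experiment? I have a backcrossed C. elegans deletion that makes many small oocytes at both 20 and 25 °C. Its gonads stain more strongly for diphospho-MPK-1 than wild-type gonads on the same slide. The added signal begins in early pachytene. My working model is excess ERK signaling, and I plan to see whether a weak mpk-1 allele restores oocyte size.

Go ahead with the cross, keeping excess signaling as your model. Brighter staining can mislead when it is confined to the loop and oocytes are normal, as with rskn-1 loss, which suppresses activated Ras and enhances weak mpk-1. Your signal starts in early pachytene, exactly where precocious activation is linked to Ras-driven small oocytes, and your phenotype matches.

Measure oocytes in age-matched wild type, both single mutants and the double at the same temperature. Expect weak mpk-1 to suppress the small oocytes if your model is right.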